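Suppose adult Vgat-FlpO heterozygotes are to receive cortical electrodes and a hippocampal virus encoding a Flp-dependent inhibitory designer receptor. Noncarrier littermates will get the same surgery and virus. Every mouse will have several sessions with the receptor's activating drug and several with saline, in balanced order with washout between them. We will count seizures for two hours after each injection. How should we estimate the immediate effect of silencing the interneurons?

Begin with what contributes to a session's count.

1. Each mouse has a background rate, b, in seizures per session. It need not be zero. In an affected colony of this line, about half of carriers seize over a week after surgery alone. An ablation experiment recorded only afterward measures background and treatment together, and can therefore mistake old epilepsy for new.

2. Here every mouse also has saline sessions. Let h be the effect of handling and injection. The expected saline count is b + h.

3. Let d be any effect of the drug that does not involve the receptor, and let s be the effect of silencing. A carrier's expected count on drug is b + h + d + s.

4. Subtract that carrier's mean saline count from its mean drug count. The expected difference is (b + h + d + s) − (b + h) = d + s. Its background cancels, however large it is and whatever produces it. Balanced order guards against drift over time, and washout guards against carryover.

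5. A noncarrier does not express the receptor, so the same subtraction gives (b + h + d) − (b + h) = d. Its own background cancels too, so the genotypes need not have equal background rates.

6. Average the differences within each genotype, calling the carrier mean C and the noncarrier mean N. With the usual assumption that the drug's off-target action is the same in both, C − N estimates s.

7. The mouse is the independent unit. The standard error is √(vC/nC + vN/nN), where each v is the sample variance of the per-mouse differences and each n is the number of mice in that group.

Background seizures have dropped out of the expected result without a separate baseline week or an extra carrier group. Run the crossover as planned, keep the noncarriers as drug controls, and report C − N with its confidence interval.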